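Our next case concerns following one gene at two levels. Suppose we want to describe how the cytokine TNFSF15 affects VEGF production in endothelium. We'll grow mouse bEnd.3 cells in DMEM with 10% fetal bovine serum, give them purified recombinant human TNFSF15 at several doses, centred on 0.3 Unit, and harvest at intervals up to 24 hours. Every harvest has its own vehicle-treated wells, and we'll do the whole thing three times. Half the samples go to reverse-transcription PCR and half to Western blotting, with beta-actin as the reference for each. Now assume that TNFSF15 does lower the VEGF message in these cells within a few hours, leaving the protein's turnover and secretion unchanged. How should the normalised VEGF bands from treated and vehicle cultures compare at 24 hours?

Your comparison depends on what a lysate Western represents. The method is most straightforward for proteins that stay in the cell, whereas VEGF is secreted, so you will mostly see the pool passing through the endoplasmic reticulum and Golgi, plus some bound to the cell surface and matrix. Could that break the link with the message? It could if TNFSF15 changed export or degradation, but you have specified that neither changes. The cellular pool should therefore follow the rate of synthesis. Secretion actually helps, because it clears old protein in roughly an hour or a few hours, well inside your 24 hours. A bound pool could soften the difference, but it would have to be both dominant and very stable to hide it. Any bovine VEGF from the serum is scant, common to both groups and largely removed by washing.

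You might also wonder whether something else in the recombinant preparation, such as endotoxin, could move VEGF, since vehicle wells don't control for that. To overturn the prediction, it would have to increase translation enough to cancel the fall in message. There is no reason to expect that from a purified protein, and your premise already assigns the fall to TNFSF15. The same premise settles whether the human cytokine works on mouse cells. Beta-actin is abundant and long-lived, so it is unlikely to fall in step with VEGF and erase the ratio.

You should expect a weaker actin-normalised VEGF band in the treated cultures than in their matched vehicle cultures at 24 hours, with the protein falling after the message. Provided the message stays down, the reduction should be broadly similar in size and greater at the doses that suppress the message more. Your intermediate harvests will show any rebound that might narrow the gap.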